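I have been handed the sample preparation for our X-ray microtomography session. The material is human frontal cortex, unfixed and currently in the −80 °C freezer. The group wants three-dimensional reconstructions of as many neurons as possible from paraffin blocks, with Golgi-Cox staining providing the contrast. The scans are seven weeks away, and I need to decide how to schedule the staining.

The scanner sees metal deposited in neurons, so cells that decay before staining will be missing. Thawed, unfixed cortex self-digests when warm, which makes the usual room-temperature soak risky. I will put barely thawed 3 mm slabs into chilled stain, keep them dark in ice water for 30 days with cold solution changes, and then embed them. I expect more neurons and spines, with somewhat shorter visible dendrites. The gain in cortex is unmeasured, so I will compare a matched warm piece optically, and separately confirm that our scanner resolves spines.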